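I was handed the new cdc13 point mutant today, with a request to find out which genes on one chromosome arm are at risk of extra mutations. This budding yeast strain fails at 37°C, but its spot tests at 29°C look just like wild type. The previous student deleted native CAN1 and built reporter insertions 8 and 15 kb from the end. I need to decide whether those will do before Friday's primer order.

Add insertions near 30, 50, 70 and 100 kb, in both backgrounds. Those healthy spots only tell me about the majority. Rare cells can expose over 70 kb of single-stranded DNA, which mutates so readily that they dominate the colony counts. My two existing reporters would probably miss the boundary entirely.

I'll pencil in fourfold at 50 kb and baseline from about 90 kb, though that comes from just one allele on one arm. To locate our own boundary, I'll compare median rates from twelve or more cultures per strain, grown at 29°C and selected at 23°C.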